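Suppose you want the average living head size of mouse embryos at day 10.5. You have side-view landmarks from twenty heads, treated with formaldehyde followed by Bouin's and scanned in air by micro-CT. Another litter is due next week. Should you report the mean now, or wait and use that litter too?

Each measurement is M = rL + e, where L is living size, r is the fraction retained and e is random error. Averaging reduces e but leaves rL, so L ≈ mean(M)/r.

After formaldehyde and Bouin's, r can be near three quarters. Formaldehyde–glutaraldehyde brings it much nearer one, but r says nothing about shape; future air scans should use 4% formaldehyde with 5% glutaraldehyde to limit distortion.

Because labs get different results, wait. Photograph the new litter submerged, fresh and after your original processing, and compare outlines and sizes. If processed size over fresh size is consistent, use that as r.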